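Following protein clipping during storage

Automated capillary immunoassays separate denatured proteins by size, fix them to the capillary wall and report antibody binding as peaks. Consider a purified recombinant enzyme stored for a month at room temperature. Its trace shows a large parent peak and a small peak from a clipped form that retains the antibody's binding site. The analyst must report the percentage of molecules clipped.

Peak areas reflect antibody response as well as abundance. Intact and clipped molecules can respond very differently despite sharing the epitope, so a small peak may represent extensive clipping. Evidence for this is limited and comes from blots, so test your own assay.

Run a partly clipped reference on both the instrument and a Coomassie gel, within their linear ranges. Divide each stained band by its sequence-calculated mass to estimate relative moles, then calculate peak area per mole. Divide sample areas by these factors before taking percentages. If a stained fragment gives almost no peak, choose another antibody.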